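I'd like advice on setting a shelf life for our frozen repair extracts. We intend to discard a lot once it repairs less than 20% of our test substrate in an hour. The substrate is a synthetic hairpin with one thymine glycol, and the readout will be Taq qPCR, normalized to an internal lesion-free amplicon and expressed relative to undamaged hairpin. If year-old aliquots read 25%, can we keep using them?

That depends on how much signal unrepaired substrate contributes, because flanking primers can let a failing lot pass. Have one primer span the thymine glycol, with A against it and just one more nucleotide at its 3′ end. Damaged hairpin then amplifies up to about 50-fold less than undamaged, a wider margin than earlier endpoints give. Stay with non-proofreading Taq and add touchdown cycling from 64 to 60 °C. Measure untreated damaged substrate, b, and convert each fractional reading f to (f − b)/(1 − b). Keep lots that still reach 0.20.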